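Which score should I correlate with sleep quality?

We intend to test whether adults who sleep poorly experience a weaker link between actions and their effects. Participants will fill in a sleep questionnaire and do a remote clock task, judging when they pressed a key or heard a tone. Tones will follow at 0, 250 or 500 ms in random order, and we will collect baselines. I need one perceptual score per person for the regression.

The natural first choice is each person's baseline-corrected mean shift, but that mixes binding with occasional reports of the wrong event. Someone making 6% such errors at 500 ms gains about 30 ms per event. If error rates vary with sleep, they could create or mask your correlation.

Before running the regression, examine everyone's individual trials with the outliers left in. At the longer delays, look for a cluster that tracks the other event and has no counterpart on the opposite side.

Then fit each participant's error rate p, treating answers as coming from the requested event with probability 1 − p and the other event with probability p. Take biases and variances from their baselines. Use AIC to compare that fit with no-shift and causal-inference binding models. In this kind of task, expect false reports to win for around 20% of people, who may nevertheless have real binding.

Keep the mean shift as your measure of how reports moved, and preregister the sleep regression both with and without that group.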